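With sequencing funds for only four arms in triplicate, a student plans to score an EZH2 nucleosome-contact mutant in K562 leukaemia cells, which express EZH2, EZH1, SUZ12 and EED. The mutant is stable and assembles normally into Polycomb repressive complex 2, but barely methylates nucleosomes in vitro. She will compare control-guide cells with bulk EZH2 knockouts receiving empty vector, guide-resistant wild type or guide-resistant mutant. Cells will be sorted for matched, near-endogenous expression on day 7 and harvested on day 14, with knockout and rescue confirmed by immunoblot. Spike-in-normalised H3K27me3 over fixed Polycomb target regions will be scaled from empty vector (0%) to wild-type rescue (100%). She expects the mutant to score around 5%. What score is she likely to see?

The score is 100 × (mutant − empty vector)/(wild type − empty vector). A prediction of 5% assumes that the mutant adds a little activity to a background that is the same in both arms.

Several possible distortions are already covered. Spike-in normalisation preserves global changes in H3K27me3, fixed regions avoid differences in peak calling, and matched expression makes unequal dosage an unlikely explanation. K562 cells divide roughly daily, so methylation inherited from before editing should be largely diluted by day 14.

The empty-vector arm, however, is not free of methyltransferase activity. These cells express EZH1, which forms an active complex with the same SUZ12 and EED subunits. Although weaker than EZH2, it can maintain some H3K27me3, particularly at the Polycomb targets being scored. Zero therefore represents what EZH1 achieves without competition from EZH2, plus a contribution from any cells that escaped knockout.

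That background need not survive in the mutant arm. A stable protein that assembles normally will compete for SUZ12 and EED, placing them in complexes that barely methylate nucleosomes. It would likewise compete with any remaining wild-type EZH2. Near-endogenous expression does not remove this effect, because EZH2 at that level normally takes most of the shared subunits in proliferating cells. Immunoblots confirming knockout and rescue would not reveal the displacement.

The sign of the score thus depends on whether the mutant supplies more activity than it displaces. As an illustration, let the wild-type signal be 100 units and the empty-vector signal 20. If the mutant contributes 4 units and leaves the background intact, it scores 5%. If it also halves the background, the signal is 14 and the score is 100 × (14 − 20)/80, or −7.5%. Losing just a fifth of the background would cancel its contribution entirely.

A positive score remains possible if the shared subunits are in ample excess or if accessory factors compensate for the contact defect in cells. Neither is established, whereas normal assembly and very weak activity both are.

The mutant is therefore likely to score below 0%, with less H3K27me3 than empty vector, because it interferes with residual EZH1 activity. How far below depends on the unmeasured size of that background.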